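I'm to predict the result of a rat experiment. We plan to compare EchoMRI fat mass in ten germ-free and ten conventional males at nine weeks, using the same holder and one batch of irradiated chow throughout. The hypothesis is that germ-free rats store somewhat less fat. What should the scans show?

The usual objection, that sterilising food changes the diet, falls away because both groups eat the same batch.

However, we're assigning a whole-animal total to one compartment, and such totals swell with whatever else they can't distinguish. Scoring rehydration as drink minus urine does this: water lost in stool counts as retained, flattering poorly absorbed drinks.

Germ-free rats have greatly enlarged caeca. If the contents register as fat, the scans will shrink, hide or reverse a real deficit. That's only a suspicion in rats, but in germ-free mice EchoMRI does score the caecum variably as fat, and neither correcting body weight nor rescanning after removal fixes it.

I'll propose dissected depots as the primary measure. One person removes the caecum, and a blinded colleague weighs interscapular brown, inguinal and visceral fat. Then I'll plot scanned fat against summed depots. If I'm right, germ-free readings should sit higher or scatter more at equal depot mass.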